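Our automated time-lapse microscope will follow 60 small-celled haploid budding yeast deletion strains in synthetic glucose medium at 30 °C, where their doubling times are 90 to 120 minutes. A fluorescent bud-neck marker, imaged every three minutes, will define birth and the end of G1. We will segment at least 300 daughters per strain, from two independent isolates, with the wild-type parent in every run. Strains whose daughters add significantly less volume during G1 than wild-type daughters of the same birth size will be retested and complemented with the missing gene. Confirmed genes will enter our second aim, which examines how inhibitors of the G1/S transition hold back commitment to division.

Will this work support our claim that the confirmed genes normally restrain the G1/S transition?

Volume added during G1 depends on both how long G1 lasts and how fast the cell grows. The claim concerns the timing of commitment, so I need to see whether anything else could reduce that volume.

Birth size is one candidate, since small daughters normally wait longer, but comparing cells of the same birth size handles it wherever the distributions overlap. Measurement noise also seems harmless. Three-minute frames are short relative to daughter G1, and with 300 cells, even a 15-minute spread gives a standard error below one minute. Stray mutations are covered by independent isolates and complementation.

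Growth rate is harder to dismiss. Suppose wild type doubles in 90 minutes and a mutant in 120, and equally sized daughters of both spend 30 minutes in G1. With exponential growth, wild type adds 26% of its birth volume and the mutant adds 19%. That is about 27% less added volume with no change in timing. The mutant could even stay in G1 for 36 minutes, add only 23%, and score as a hit despite budding later. A perfect size threshold would make slow growers wait until they caught up, but yeast size control compensates only partly, and slow growth itself lowers the size at budding. A deletion that mildly impairs ribosome production could therefore pass. Retesting would reproduce the effect, and complementation would restore growth and volume together, so neither would expose the mistake.

As designed, the work will not support the claim. I am confident that the criterion risks admitting slow growers alongside true inhibitors, though I cannot say how many. The same movies can supply the remedy: extract each daughter's G1 duration and growth rate, and advance only genes whose deletion shortens G1 at matched birth size, accounting for growth rate, with timing restored by complementation. Because the neck marker appears after commitment, confirm in those finalists that Start itself comes earlier, using a G1/S transcriptional reporter.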